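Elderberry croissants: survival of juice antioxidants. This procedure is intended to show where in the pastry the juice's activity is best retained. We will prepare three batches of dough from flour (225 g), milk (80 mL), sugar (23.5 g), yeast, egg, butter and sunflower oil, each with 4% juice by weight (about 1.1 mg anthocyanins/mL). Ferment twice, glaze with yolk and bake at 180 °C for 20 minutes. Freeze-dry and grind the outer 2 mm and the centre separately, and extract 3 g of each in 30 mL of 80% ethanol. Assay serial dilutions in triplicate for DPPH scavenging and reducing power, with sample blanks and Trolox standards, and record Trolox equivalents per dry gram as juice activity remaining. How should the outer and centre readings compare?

The juice supplies a fairly small signal to begin with. A batch of roughly 450 g contains about 18 mL, or 20 mg of anthocyanins. Spread through roughly 300 g of dry matter, that is about 0.15 µmol per gram. Allowing for other juice phenolics, a rough contribution is 0.3–1 µmol Trolox equivalents per dry gram before any losses.

Some pigment oxidises during mixing and fermentation, and some binds to protein and starch and escapes extraction. During baking, the moist centre stays near or below 100 °C, whereas the surface dries and becomes much hotter. Anthocyanin survival should therefore be better in the centre, although some breakdown products remain active. Freeze-drying removes the difference in water content, but the glaze further dilutes the juice in the outer layer.

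That same surface heat also creates antioxidants. Reducing sugars react with amino groups from flour, milk, egg and the yolk glaze to form reductones and melanoidins. The largest polymers mostly stay behind in 80% ethanol, but smaller products dissolve and reduce both DPPH and ferric iron. To reverse the ranking, they need only exceed the difference in surviving juice activity, probably a few tenths of a micromole per gram. A browned crust can plausibly supply roughly one to several micromoles. Sample blanks subtract the extract's colour but leave this chemical activity in the result, along with the background from flour and the other ingredients.

The outer 2 mm will therefore most likely read higher than the centre in both assays, despite retaining less anthocyanin, and recording this as juice activity remaining would point to the wrong location. Juice-free croissants, matched for water, sugars and acidity, should be baked alongside and their readings subtracted region by region. Because juice can itself alter browning, measuring anthocyanins by HPLC against the unbaked dough is the firmer test of survival, and should favour the centre.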